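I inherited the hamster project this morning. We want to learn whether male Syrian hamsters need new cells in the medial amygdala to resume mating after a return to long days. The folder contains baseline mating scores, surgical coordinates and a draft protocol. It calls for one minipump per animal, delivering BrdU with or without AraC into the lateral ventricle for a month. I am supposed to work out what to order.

Where do these cells divide? I don't know, and the target is lateral. In rats, these drugs act mostly near the ventricles and seem to miss the medial amygdala even after four weeks. That evidence is only qualitative, so I must test hamsters directly.

I'll order BrdU for daily intraperitoneal injections in both groups throughout treatment and leave it out of the pumps. The usual rat range, 50–200 mg/kg, is my starting point for finding the lowest dose that labels reliably and spares growth. Counts will be relative.

That only solves labeling. If AraC never arrives, normal mating would tell me nothing about these cells. I therefore need extra animals for an AraC versus vehicle pilot, counting both the amygdala and a periventricular control. For each, knockdown is 1 − (mean AraC count ÷ mean vehicle count).

If both drop, I go ahead. If neither does, I check delivery and dose. If only the control drops, I validate local infusion or propose another target.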